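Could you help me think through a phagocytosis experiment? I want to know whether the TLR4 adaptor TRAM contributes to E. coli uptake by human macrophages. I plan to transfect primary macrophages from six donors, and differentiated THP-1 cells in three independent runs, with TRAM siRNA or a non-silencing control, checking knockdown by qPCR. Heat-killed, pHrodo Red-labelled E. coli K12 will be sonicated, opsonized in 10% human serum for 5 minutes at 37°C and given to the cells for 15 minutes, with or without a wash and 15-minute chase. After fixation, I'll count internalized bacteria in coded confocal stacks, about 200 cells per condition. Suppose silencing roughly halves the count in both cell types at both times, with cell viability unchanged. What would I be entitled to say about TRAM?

My first question is whether these particles still look like E. coli to a macrophage. Heating denatures surface proteins and the dye modifies amines, but lipid A survives, and each bacterium starts with roughly a million or more lipopolysaccharide molecules. Even substantial loss would leave abundant TLR4 ligand. Complement also deposits within minutes in 10% serum. For the result to be peculiar to these particles, preparation would have to create a TRAM requirement accounting for half of uptake, which seems unlikely.

Next I compare the rates. Engulfment takes roughly a few minutes, whereas acidification develops over roughly 5 to 30 minutes, so slower acidification could mimic lower uptake in a live pHrodo intensity assay. Here, though, fixation collapses the pH gradient, and the remaining fluorescence serves to locate particles in the stacks. Provided I judge internalization against the cell outline, acidification should have little influence on the count. The same deficit after the chase also argues against a brief delay in closing phagosomes, and 30 minutes is short for digestion to erase half the bacteria.

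Finally, I consider an off-target effect. Six donors and THP-1 cells would share the unintended targets of one siRNA, and qPCR for TRAM wouldn't reveal them. An accidental hit would have to halve phagocytosis without harming viability. That is possible, though less likely than an effect of the intended adaptor, and a second sequence or rescue would settle it.

I would be entitled to say that TRAM silencing roughly halves early uptake of serum-opsonized, heat-killed E. coli in primary human macrophages and THP-1 cells, supporting a contribution of TRAM to their phagocytosis. The remaining uptake could reflect residual TRAM or other routes, so I couldn't assign TRAM exactly half of the process. Whether it acts through TLR4 and TRIF signalling, and whether the effect is specific to E. coli, remain separate questions.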